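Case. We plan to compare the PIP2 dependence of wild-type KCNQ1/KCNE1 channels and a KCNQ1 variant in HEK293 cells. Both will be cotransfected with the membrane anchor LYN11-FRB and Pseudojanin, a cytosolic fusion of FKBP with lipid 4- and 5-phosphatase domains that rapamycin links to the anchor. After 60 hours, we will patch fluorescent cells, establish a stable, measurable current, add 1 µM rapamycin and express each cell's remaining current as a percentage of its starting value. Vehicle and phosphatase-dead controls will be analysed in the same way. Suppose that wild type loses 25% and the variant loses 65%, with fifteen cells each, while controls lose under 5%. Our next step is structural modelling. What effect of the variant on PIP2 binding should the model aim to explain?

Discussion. Your numbers invite the reading that the variant binds PIP2 more weakly, since a less saturated channel loses more current when the lipid falls. Rundown or a direct rapamycin effect could imitate that, but your controls lose under 5%, so I would drop both. Random variation in expression is also unlikely to produce so large a gap across fifteen cells each.

That leaves the starting value you divide by. Rapamycin relocates Pseudojanin, but the enzyme is already catalytically active, and it has 60 hours to encounter the membrane from the cytosol. Your baseline may therefore be partly depleted, although labs' results differ on whether this happens before rapamycin. The vehicle cells would share that depletion, and normalising the phosphatase-dead cells to their own baseline would hide it.

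Could that reverse the ranking? With one simple binding curve per channel, equal depletion and pure channel current, it could not, because the weaker binder would still lose the larger fraction. But a very sensitive channel might be mostly silenced before you patch. What remained could be largely endogenous current, and requiring a measurable current would favour cells with little phosphatase. Both would make the more sensitive channel look resistant.

For illustration, wild type could fall from 100 units to 20 before recording and then to 15, while the variant stays near 100 and then falls to 35. You would report losses of 25% and 65%, although the variant tolerated depletion better. I don't know that this is happening, but nothing in the percentages excludes it.

Your planned recordings can test it. For each channel, compare absolute current density before rapamycin between active and phosphatase-dead Pseudojanin, including cells you would have rejected for having too little current. If the baselines match, I would be fairly confident that the variant has lower apparent PIP2 affinity, through either binding or coupling to opening. If wild type is selectively suppressed, the effect could run the other way.

Don't give the model a binding change to explain until that baseline comparison has established its direction.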